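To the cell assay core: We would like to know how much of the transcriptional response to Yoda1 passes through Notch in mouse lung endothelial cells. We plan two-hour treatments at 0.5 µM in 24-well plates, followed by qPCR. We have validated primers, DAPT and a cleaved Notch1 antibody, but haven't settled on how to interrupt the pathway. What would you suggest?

Asking how much passes through a pathway usually means blocking it and crediting it with whatever disappears. That overstates its share whenever the blocker also dampens another contributor. Microbiologists meet this when they add catalase to honey to remove peroxide: it also weakens a second antibacterial ingredient, methylglyoxal, so peroxide gets too much credit.

Your DAPT could behave like that catalase. In human cardiac microvascular endothelium, 10 µM reduces Yoda1-evoked calcium entry by around 30%, so calcium-responsive genes could pass for Notch targets. The evidence is limited to that cell type, and for yours it is only a suspicion. Still, a modest loss with DAPT would not be enough to implicate Notch.

We suggest crossing vehicle and Yoda1 with vehicle, 10 µM DAPT and 5 µM GI254023X. The last inhibits ADAM10 and, in the human cells, suppresses Notch1 cleavage without measurably affecting entry. Check cleavage with your antibody at 30 minutes. Send us sister wells, which we will load with 2 µM fura-2-AM for an hour and wash for 30 minutes, then compare integrated calcium responses with each inhibitor present. Count a gene as pathway-dependent only if a treatment that preserves calcium also lowers its induction.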